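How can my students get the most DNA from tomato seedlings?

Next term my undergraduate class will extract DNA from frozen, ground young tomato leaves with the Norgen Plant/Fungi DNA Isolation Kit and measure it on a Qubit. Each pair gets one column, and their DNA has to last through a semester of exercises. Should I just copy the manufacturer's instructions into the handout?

Make one edit, to the lysis temperature. Although warming sounds as if it should release more DNA, young tomato leaves give about one and a half times as much with this kit when you skip the 65°C heating. It's free, and your students won't see any extra degradation on their gels.

Don't reuse the edit for grasses or Qiagen DNeasy, and test divided samples before extending it to other material. For this class, write "Incubate the lysate at room temperature, about 25°C, for 10 minutes" and copy everything else.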